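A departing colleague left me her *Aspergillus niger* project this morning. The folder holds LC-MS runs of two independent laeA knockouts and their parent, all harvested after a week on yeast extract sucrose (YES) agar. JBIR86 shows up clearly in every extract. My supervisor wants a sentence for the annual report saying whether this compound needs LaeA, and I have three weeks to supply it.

It is tempting to write "no," but these plates cannot settle that. YES encourages plentiful production while letting the fungus make JBIR86, asperrubrol and atromentin without LaeA. Both knockouts would experience the same bypass, so their agreement does not help. The requirement shows on Czapek yeast autolysate (CYA) agar. I will put all three strains on CYA for seven dark days at 25 °C, then repeat her extraction and compare areas. If only the parent retains the peak, I will write that JBIR86 requires LaeA on CYA but not on YES.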